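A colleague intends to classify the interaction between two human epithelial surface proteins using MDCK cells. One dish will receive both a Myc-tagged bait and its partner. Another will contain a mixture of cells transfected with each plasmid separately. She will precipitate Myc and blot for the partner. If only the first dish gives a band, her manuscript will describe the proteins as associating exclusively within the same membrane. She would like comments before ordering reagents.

The two dishes cannot support the word "exclusively". They differ both in where the partner is supplied and in whether the bait cells express it, and the second difference can matter by itself. When β8 integrin is overexpressed in HEK-293T cells, Nrp1 from adjacent cells is seen in its precipitate only if the integrin cells express Nrp1 too. One pair and some unquantified blots fall well short of a general rule, but she can readily find out whether her proteins act similarly.

The main revision is a further co-culture of bait-plus-partner cells with partner-only neighbours.

1. She should order an orthologue of the partner, such as the mouse protein, for the bait cells, leaving the human protein for the neighbours.

2. She needs an antibody that recognizes the human version and shows no band in MDCK lysate expressing only the mouse version.

3. She should transfect each population separately, trypsinize and mix after 24 hours, and harvest after 48 hours together, running her original mix alongside.

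4. Both kinds of bait cell should also be grown with empty-vector neighbours. Signal in those precipitates would reveal detection of something other than the neighbours' transfected partner.

5. Both should also be lysed alone and combined with lysate from partner-only cells before precipitation. Signal there, with clean empty-vector lanes, would reveal binding after lysis.

6. Every partner band should be normalized to the Myc bait recovered.

Should her original mix yield a band that its controls lack, that design is sufficient. Should either control match the new co-culture, she must not claim trans binding, and the original negative may stand. Two negative co-cultures justify only "no trans complex was detected under these conditions". A band confined to the new co-culture, with both controls clean, is evidence for a trans complex dependent on partner in the bait cells, although protein or plasmid could still have passed between cells. She should add these conditions before classifying the interaction.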